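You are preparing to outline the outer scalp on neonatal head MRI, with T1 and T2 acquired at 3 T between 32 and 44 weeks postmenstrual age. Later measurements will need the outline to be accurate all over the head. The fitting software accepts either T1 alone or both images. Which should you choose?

Of those options, start with T1 alone, but use the fit as a check on thresholding.

1. Discard scans with cropped scalp, motion distortion or haematoma, since their outlines are unreliable.
2. Threshold T1 at the intensity maximising w0 × w1 × (m0 − m1)², where w and m are the voxel fraction and mean intensity on each side. Fill the outline in three planes. Its worst error can be roughly a third of a T1-only fit's, for a slightly higher mean.
3. Overlay the T1-only fit, because shading or bright padding could mislead the threshold. The ranking is also known only for Betsurf on one protocol.
4. Withhold T2 by default. It can more than double the 95th-percentile error against T1 tracings while hardly affecting the average.
5. If you want T2, verify alignment and run all three methods on three or four scans across your ages. Trace both contrasts wherever surfaces differ by over 1 mm, since one reference might favour its own contrast.

Admit T2 only if it helps against both tracings. Otherwise, save the thresholded surface.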